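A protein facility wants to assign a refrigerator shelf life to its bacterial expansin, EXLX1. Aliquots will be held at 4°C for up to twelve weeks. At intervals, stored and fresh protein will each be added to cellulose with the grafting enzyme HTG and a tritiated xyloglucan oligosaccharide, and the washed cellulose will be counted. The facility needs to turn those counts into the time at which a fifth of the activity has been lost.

Each count is the sum of background, B, and label grafted by HTG. Buffer controls give C₀ = B + H, where H is unaided incorporation. Expansin multiplies that incorporation by R, giving C = B + HR. With B measured using inactive HTG, R = (C − B)/(C₀ − B).

All information about storage therefore lies in R − 1. The enzyme's optimum, pH 5.5, maximises H but leaves R near 1, so fresh and ruined expansin read alike and no shelf life can be derived. Stimulation is typically greatest at pH 4.5 and intermediate at 6 and 6.8. Measure fresh protein against buffer at all four, and fix the pH where R is reproducibly largest with counts well above B.

Inactive protein might also raise R by keeping HTG from being immobilised. Include 0.33 mg/ml bovine serum albumin everywhere to mask this, as true stimulation persists.

Because R need not be linear in dose, read each aliquot against a fresh dose curve run alongside. Shelf life ends when equivalent dose divided by added dose reaches 0.8. This use is unvalidated, so first check known mixtures of fresh and inactivated expansin.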